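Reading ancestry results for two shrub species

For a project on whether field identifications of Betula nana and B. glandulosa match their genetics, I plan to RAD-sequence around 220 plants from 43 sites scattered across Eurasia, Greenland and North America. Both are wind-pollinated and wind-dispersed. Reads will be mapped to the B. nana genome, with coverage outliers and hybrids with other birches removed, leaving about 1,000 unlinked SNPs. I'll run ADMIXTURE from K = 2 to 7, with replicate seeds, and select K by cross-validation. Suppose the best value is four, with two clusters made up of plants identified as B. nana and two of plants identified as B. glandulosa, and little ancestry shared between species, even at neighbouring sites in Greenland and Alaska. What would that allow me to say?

ADMIXTURE was built with diploid, outbreeding organisms in mind, and it assumes roughly unrelated individuals drawn from discrete ancestral populations. Your shrubs meet the first requirements well, since both are normally diploid and wind-pollinated, and you are removing hybrids with other birches, the likeliest source of polyploids. They do spread clonally, so repeated sampling of one plant could create a small local cluster. It could hardly produce a split that follows species identity across 43 sites, and a kinship check would reveal it.

Discreteness deserves more thought. Over a circumpolar range, smooth isolation by distance with gaps in sampling can yield tidy clusters, and cross-validation will happily favour them. To explain your species split, though, geography would have to account for the separation, and neighbouring plants should then resemble each other whatever their names. Your Greenland and Alaska sites show the opposite, despite pollen and seed that travel well. Distance remains a plausible explanation for the two clusters within each species, but not for the division between species.

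Mapping to B. nana could also lose some B. glandulosa alleles, as could mutations at restriction sites. Between such close relatives, this should modestly affect diversity and divergence estimates. It would have to distort a large share of your SNPs to invent the split, and that would itself require real sequence divergence.

You could therefore say that the field identifications correspond to two genetically distinct groups, with little sign of recent admixture even where they grow near each other. That supports treating them as separate species, for the plants retained after filtering. I would describe the two clusters within each as substructure, without claiming four taxa or sharp boundaries unless genetic distance jumps beyond what geographic distance predicts. The result doesn't exclude older gene flow or occasional hybrids at unsampled contacts.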